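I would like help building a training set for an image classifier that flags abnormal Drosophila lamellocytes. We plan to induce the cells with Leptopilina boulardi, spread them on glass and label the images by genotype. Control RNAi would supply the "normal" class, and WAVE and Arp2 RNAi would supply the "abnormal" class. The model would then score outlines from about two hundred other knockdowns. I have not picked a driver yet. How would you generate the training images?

Those labels would fill your abnormal class with normal-looking cells, leaving the model to learn noise or batch differences. WAVE and Arp2/3 knockdowns deform plasmatocytes, but lamellocytes keep their usual shape. Silencing frl, Rac2 or Cdc42 makes them stellate, with reduced circularity (4π × area/perimeter²).

Use Tep4-Gal4 for both training and screening, since this progenitor driver also produces effective RNAi in lamellocytes. Spread all samples for one hour and image Atilla-positive cells. Train with luciferase RNAi as your normal class and frl, Rac2 and Cdc42 RNAi as your abnormal class.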